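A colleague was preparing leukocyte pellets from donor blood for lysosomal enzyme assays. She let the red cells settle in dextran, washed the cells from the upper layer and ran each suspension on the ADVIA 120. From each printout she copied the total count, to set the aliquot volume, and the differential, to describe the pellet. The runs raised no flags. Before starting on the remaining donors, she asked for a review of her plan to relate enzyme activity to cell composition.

The suspension differentials need replacing. The ADVIA 120 classifies cells by myeloperoxidase staining, and even gentle isolation makes neutrophils release this enzyme. Some then stain weakly enough to enter the monocyte gate, with or without a flag. If a sample holds 60% neutrophils and 6% monocytes, misreading a tenth of the neutrophils doubles the monocyte figure. The baso channel measures nuclear features and is unaffected.

She should proceed as follows.

1. Run a count and differential on fresh whole blood before adding anything, and record these as the donor's values.
2. Isolate gently, with consistent timing and few spins.
3. Take the suspension's total from the baso channel. The aliquot volume is the number of cells wanted divided by this concentration.
4. Obtain the composition from a stained cytospin or flow cytometry with lineage markers. Flow is better for precise monocyte figures, since counting 400 cells estimates a 6% fraction only to about ±2.3 percentage points.
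5. Multiply each fraction by the cells per pellet, and record which method supplied it.

Whole-blood fractions are cheaper, but assume that dextran recovers all cell types equally. She can rely on them alone only if they agree adequately with cytospin or flow results for her first donors. They cannot describe density-separated fractions.

The evidence comes from one laboratory and gives no error rate, so she should compare her own plots before and after isolation. A neutrophil cloud that moves left in the peroxidase plot while the baso pattern stays put indicates degranulation. The baso polymorphonuclear fraction should roughly match neutrophils plus eosinophils, though that channel cannot separate lymphocytes from monocytes.

Finally, she should expect some lysosomal enzyme loss too, and interpret activities alongside composition, because monocytes and granulocytes are more active than lymphocytes. She should normalise to leukocyte number, as leftover red cells supply most of the protein.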